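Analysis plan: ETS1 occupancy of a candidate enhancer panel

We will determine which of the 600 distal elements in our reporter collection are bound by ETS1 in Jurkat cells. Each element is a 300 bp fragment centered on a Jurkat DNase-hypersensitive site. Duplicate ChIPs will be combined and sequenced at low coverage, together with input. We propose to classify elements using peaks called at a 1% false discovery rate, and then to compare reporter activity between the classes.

Acceptance criterion. The standard threshold will be used as proposed. It falls short when distal ETS1 peaks are collected from the whole genome in shallow Jurkat data, where about a quarter of all significant calls lie outside mapped T cell open chromatin and mostly fail ChIP-qPCR. Such a list warrants qPCR of score-matched distal peaks on and off the map, followed by filtering if only the former pass.

Every element in this panel, however, is a DNase-hypersensitive site in the cells being assayed. Within accessible regions in Jurkat, the usual cutoff works for ETS1. Whatever accounts for the failures elsewhere, those peaks cannot enter this analysis, so no further filter or matched comparison is needed.

Procedure. We will call peaks against input across the genome and retain those with a false discovery rate below 1%. An element will be classed as bound when it directly overlaps a retained peak's best window of about 250 bp. All others will be classed as having no detected binding. We will report the bound fraction and compare reporter activity between the two classes.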